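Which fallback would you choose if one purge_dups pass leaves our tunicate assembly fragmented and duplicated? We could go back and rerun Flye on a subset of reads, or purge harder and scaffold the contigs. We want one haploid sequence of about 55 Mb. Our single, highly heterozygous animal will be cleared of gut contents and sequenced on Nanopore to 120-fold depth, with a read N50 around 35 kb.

Food DNA is a common suspect in messy assemblies, but clearing the gut makes it an unlikely one here.

Your options differ in whether they act before or after construction. When a builder is given incompatible alternatives, it leaves both spare pieces and unfinished connections. Later editing inherits those pieces, whereas withdrawing one alternative lets it work through the region again.

Flye's alternatives are your animal's divergent alleles. Harder purging cannot restore the continuity they cost you, and risks deleting real sequence. Scaffolding may link the remnants, but starts from the same broken contigs. I would rerun Flye, although the two routes haven't been benchmarked against each other.

The subset matters, because random sampling would retain both haplotypes. Let the haplotigs, the allelic duplicates flagged by purge_dups, define it. Keep them in the alignment target so that reads can choose between alleles, assign reads with LAST and last-split, and exclude only those belonging to haplotigs. Assemble the rest from scratch. Affected regions will retain roughly 60-fold depth, so revise the purging cutoffs, as half depth alone will no longer identify a haplotig.

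Go round again until none are found. Then compare every saved assembly with the once-purged draft, reject any with appreciably poorer BUSCO completeness, and take the best tradeoff between contiguity and duplication, whichever round produced it.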